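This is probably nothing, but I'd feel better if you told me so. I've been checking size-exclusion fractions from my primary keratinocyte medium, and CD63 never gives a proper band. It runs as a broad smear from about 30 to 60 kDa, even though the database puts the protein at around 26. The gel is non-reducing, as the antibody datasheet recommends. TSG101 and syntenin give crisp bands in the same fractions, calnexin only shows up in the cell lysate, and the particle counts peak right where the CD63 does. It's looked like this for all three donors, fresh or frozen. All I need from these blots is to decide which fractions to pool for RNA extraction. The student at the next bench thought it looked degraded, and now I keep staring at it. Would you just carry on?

Yes, carry on. That smear is exactly how CD63 should look. The 26 kDa figure is for the bare polypeptide, and heavy, variable glycosylation spreads the real protein across roughly 30 to 60 kDa. Degradation would give smaller fragments, and your crisp TSG101 and syntenin bands argue against it too.

With calnexin absent, particle counts matching and three donors agreeing, you have what you need. Pool the fractions where CD63, TSG101, syntenin and particles peak together, leaving out the later ones where soluble protein climbs, since those can carry protein-bound RNA. Use the same window for every donor and go ahead with the extraction.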